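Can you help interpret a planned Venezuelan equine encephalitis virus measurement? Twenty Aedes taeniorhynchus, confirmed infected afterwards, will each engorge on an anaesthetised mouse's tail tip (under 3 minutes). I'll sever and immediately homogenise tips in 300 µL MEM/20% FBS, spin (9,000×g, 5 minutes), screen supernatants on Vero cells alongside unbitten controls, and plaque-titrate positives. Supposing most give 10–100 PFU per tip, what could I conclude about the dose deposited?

The assay counts infectious virus recoverable from the tip, so the first question is how much disappears before homogenisation. Attachment can begin quickly, but infectivity is lost mainly through endocytosis and fusion, which take several minutes to tens of minutes. Here the virus has at most about three minutes, and homogenisation should release some that is merely attached. A tenfold underestimate would require 90% to be internalised or pelleted with debris, whereas a modest loss is more plausible. Replication takes hours and cannot inflate the count.

Blood flow is faster. Virus delivered directly into a vessel would leave the tip within seconds, and some saliva is swallowed again with the meal. However, mosquitoes salivate extensively into extravascular tissue while probing, and that deposit drains slowly compared with the feeding time. The circulating share is unmeasured, but it would have to dominate to change the order of magnitude.

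Counting imposes a further limit. Ten PFU in 300 µL gives only about three plaques per 100 µL plated, so low values are coarse, and negative tips may simply be below detection. Those tips should remain in the summary, since positives alone would overstate the typical dose.

The reasonable conclusion is that these mosquitoes typically deposit on the order of tens to a hundred Vero PFU at the bite site. This is a sound estimate of the local extravascular dose, probably somewhat low, and a lower bound on total delivery. Rapid cell entry is unlikely to be hiding a dose that is orders of magnitude larger.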